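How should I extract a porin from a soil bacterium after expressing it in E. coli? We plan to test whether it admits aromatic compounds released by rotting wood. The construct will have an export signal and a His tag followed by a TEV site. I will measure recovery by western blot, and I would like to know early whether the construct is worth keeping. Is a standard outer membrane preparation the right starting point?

I would start with total membranes and omit the sarkosyl wash found in standard outer membrane preparations. That wash can leave you with a misleading verdict on your construct.

The known case is Campylobacter jejuni MOMP produced in E. coli. After sarkosyl, it is insoluble in octyl-POE, LDAO and SB3-14. Without the wash, 5% Elugent or 1% SB3-14 extracts it far better, and the Elugent route delivers properly folded trimers. How widely other porins share this behaviour is still open, so treat the MOMP recipe as your first attempt.

1. Resuspend total membranes thoroughly in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent. Leave them rotating at 4 °C overnight. Elugent suits your construct because TEV cuts in it, which it may not do in SB3-14.
2. Clear the extract at 100,000 × g for one hour. Blot the same proportion of pellet and supernatant to see whether your porin has dissolved.
3. Dilute the supernatant to 1.25% Elugent and recirculate it through nickel resin overnight at 4 °C.
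4. Wash using 30 mM imidazole with 0.25% Elugent, then elute at 250 mM imidazole.
5. Add 1 mg of His-tagged TEV and dialyse into buffer containing 10 mM imidazole, overnight at room temperature. Collect what runs through a second nickel column.
6. Use gel filtration to move the protein into 0.45% (w/v) C8E4.

To find out whether sarkosyl matters for your protein, divide a small membrane sample in two. Give one half sarkosyl and the other buffer, spin, and extract both pellets identically. Blot equal shares of everything, including the sarkosyl wash, since your protein could be leaving there.

Sarkosyl is fine to use if it turns out to give good recovery. Until then, extract directly, and don't discard the construct over a sarkosyl pellet.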